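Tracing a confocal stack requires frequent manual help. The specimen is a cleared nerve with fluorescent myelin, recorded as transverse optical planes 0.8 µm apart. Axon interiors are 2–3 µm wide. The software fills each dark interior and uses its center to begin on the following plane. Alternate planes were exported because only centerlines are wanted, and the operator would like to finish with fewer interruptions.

Export every plane and trace again. In axons below about 4 µm, minor bends or shape changes put the inherited point outside the interior. Dropping planes raises the failure rate more than it cuts the number of steps, so alternate planes can cost roughly a third more corrections overall. A tilt estimate misses this because it assumes straight, regular fibers. The exact penalty is uncertain for confocal data, so run the same representative axons through one short depth at both spacings and compare total interruptions, rather than interruptions per plane.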